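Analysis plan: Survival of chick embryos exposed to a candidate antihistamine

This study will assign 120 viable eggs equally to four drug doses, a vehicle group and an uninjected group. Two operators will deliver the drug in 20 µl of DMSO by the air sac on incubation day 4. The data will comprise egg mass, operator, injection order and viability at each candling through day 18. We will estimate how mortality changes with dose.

Every injected egg will be sealed and placed horizontally within seconds, before its operator handles another, and will remain horizontal during incubation. The analysis depends on this rule. Sealing by the batch would leave eggs upright for minutes, which is reported to raise mortality, possibly by keeping the embryo against concentrated DMSO. If that delay tracked dose group, a model could not reliably separate it from drug toxicity.

Allocation and incubator position will be randomised, and both operators will interleave all treatments. Once an egg is lying down, its operator will log any delay. Because the concern rests on practical experience alone, we will assume no numerical correction for waiting.

We will first compare vehicle and uninjected mortality. Vehicle losses well above roughly a tenth will prompt a review of upright time and membrane injury. We will then fit a logistic regression of death by day 18 on dose and operator among injected eggs, repeating it without delayed eggs. Any conclusion of no effect will require drug measurements in tissue at each dose.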